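An ingredient that vastly outnumbers the reactants can change the process it is meant to support, because even feeble interactions add up.

Enzymes that build iron-sulfur clusters can be watched by mass spectrometry, with the spray buffer doubling as reaction medium. The customary ammonium acetate gives clean spectra but slows assembly, possibly by competing for iron or an enzyme site. Ammonium formate interferes less.

Certain dyes make hydrogen under light only when clumped together. Concentrated ascorbate, included to donate electrons, can dissolve the clumps and stop production, probably by displacing the ions that hold them together. Each ingredient does its assigned job while spoiling another.

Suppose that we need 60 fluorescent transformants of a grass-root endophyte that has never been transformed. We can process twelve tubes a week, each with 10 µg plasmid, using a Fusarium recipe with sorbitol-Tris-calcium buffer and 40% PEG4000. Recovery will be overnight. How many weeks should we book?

| Case | Abundant ingredient | Assigned job | Process at risk |
|---|---|---|---|
| Enzymes | Acetate | Buffering the spray | Cluster assembly |
| Dye | Ascorbate | Donating electrons | Aggregation |
| Fungus | Sorbitol | Preventing bursting | Transformation |

The match is one of pattern only, but it warns that a schedule based on Fusarium yields could be far too short. Repeating a nearly barren reaction would consume weeks.

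Buffer sugar can make or break fungal transformation. In Ilyonectria, for unknown reasons, 200 g/L mannitol with 40% PEG4000 gives tens of times more transformants than sorbitol or sucrose, or the only ones. For this endophyte, it is a candidate to test.

Book a pilot first. Cross those three sugars with 20%, 40% and 60% PEG, running all nine combinations on each of three occasions with the same DNA dose and plating medium. Then divide 60 by the best combination's confirmed transformants per tube, and schedule that many tubes, with some spare.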